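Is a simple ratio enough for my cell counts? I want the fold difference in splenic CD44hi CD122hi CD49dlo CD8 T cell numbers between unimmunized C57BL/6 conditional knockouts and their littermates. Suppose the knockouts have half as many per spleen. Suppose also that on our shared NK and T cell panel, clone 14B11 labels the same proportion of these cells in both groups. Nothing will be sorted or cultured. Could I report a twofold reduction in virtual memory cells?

That gate contains both Ly49+ and Ly49− cells, and their proportions can shift with genotype or age. When they do, the overall ratio can conceal a change in one fraction or suggest a change in the wrong one. Results aren't uniform across labs, so the usual check is to stain for Ly49 and compare the answers with the positive cells included and excluded.

Your panel already supplies that check. Clone 14B11 recognizes Ly49C, F, I and H, and in your example the share it labels is equal between groups. Call that share f. The Ly49− count is the total count × (1 − f), so when you divide the knockout value by the control value, (1 − f) cancels. The same happens to f for the Ly49+ count. If the total has halved, each fraction has halved too.

Since you only want a fold change in numbers, the ordinary gate gives the correct answer. Plot cells per spleen for each mouse and report the twofold reduction with its confidence interval.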